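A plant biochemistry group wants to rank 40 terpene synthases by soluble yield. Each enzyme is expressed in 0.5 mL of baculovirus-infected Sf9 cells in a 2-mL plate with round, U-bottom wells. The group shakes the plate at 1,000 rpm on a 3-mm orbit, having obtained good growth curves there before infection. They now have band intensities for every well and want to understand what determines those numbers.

Each band reflects both the construct and how well its cells stayed suspended. Stokes' law makes settling proportional to diameter squared, so 25% swelling after infection gives 1.25² ≈ 1.6 times faster sinking. Mixing is driven by acceleration, a = (2πN/60)² × d/2, with N in rpm and orbit diameter d in meters. Here, 1,000 rpm gives 1.7 g, against 2.4 g at the empirically workable 1,200 rpm. Healthy growth curves hide that shortfall. Use 1,200 rpm, including for amplification, and, since that figure comes from one laboratory, confirm that swollen cells leave no sediment.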